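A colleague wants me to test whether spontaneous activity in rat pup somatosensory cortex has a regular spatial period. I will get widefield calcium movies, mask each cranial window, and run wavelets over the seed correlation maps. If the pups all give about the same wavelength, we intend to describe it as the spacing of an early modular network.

We could end up describing a network on the strength of a number that needs no modules. In widefield interneuron work on young ferret visual cortex, even uniform maps fit at about 0.9 mm, which is reason to check my rat pipeline. I will fill each pup's mask with constant correlation, fit it exactly like the data, and run a paired test across pups. I also want to see patches recurring under broad filtering. Unless I get both the patches and a departure from the uniform result, I will write that we could not establish a spacing.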